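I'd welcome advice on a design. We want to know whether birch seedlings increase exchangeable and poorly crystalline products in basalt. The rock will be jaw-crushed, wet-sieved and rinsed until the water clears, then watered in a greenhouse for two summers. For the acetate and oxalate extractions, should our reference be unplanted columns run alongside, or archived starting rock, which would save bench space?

Ask what each reference contributes by itself. If a supposed zero already pushes the readout upward, real increases vanish and harmless treatments seem to cause decreases. Splicing researchers meet this when a "neutral" RNA insert suppresses a splice site, making true suppressors look inactive.

Your archive would preserve the effects of crushing, probably reactive faces and adhering fines, while the columns gradually lose them. Birch could therefore build new products and still receive a negative score.

Use the unplanted columns. Clear rinse water is no assurance, because washed, freshly crushed basalt can yield more to both reagents than it does after 20 months of weathering. Replicate the controls, leach them as long as the planted columns and extract everything identically. Their difference estimates the relative effect of birch. Extract the archive too, but report initial and final values as operational pools, and call the gap a net change in extractability, since it doesn't measure secondary phases.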